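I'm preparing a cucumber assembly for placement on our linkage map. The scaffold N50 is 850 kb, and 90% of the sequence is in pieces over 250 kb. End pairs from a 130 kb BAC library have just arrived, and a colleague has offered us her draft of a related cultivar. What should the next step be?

Go straight to the BAC pairs. They cause trouble when scaffolds are several times shorter than the inserts, because links then jump over neighbors and build interleaved chains. In that case, you would first order the scaffolds against your colleague's draft. Nearly all your sequence is in pieces longer than 130 kb, so the pairs will generally connect true neighbors and her draft is unnecessary. Require two consistent, uniquely mapped pairs per join, place the results on the linkage map, and check marker order and total span as usual.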